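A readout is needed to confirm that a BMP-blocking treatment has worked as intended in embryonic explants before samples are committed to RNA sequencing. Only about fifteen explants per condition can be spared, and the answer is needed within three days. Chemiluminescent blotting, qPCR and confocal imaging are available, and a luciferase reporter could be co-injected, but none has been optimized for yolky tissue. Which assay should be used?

Use qPCR for direct BMP targets. It needs the least optimization in yolky tissue and tests the same RNA preparation you will use for sequencing.

Assuming Xenopus caps, collect three pools of five per condition at about stage 11, with matched controls and, if possible, a noggin-injected positive control. Extract in TRIzol, spinning out debris before adding chloroform, then clean up on a small column with DNase. Reverse transcribe 100 to 200 ng and measure msx1, ventx1 and ventx2 against odc1 and eef1a1. Order published primers today and test them on whole-embryo cDNA to save explants.

A consistent, severalfold drop approaching the noggin control confirms BMP inhibition. Include brachyury to catch mesoderm contamination. For neurula-stage samples, look for increased sox2 and reduced epidermal keratin. Freeze the sequencing samples from the same batch while you spend a day or two on this.

A phospho-Smad1/5 blot is better if you need evidence of receptor inhibition itself, or if treatment is too brief to change transcripts. Load about five explants per lane, lysed with phosphatase inhibitors and cleared of yolk by centrifugation, and normalize to total Smad1. Confocal imaging is worth fighting yolk autofluorescence only if you suspect patchy inhibition, and a reporter needs too much validation for this deadline.

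Truncated type II BMP receptor and noggin can also suppress Activin/Nodal signaling, which this qPCR can miss. This may not hold everywhere, so if you need BMP-specific effects, blot for phospho-Smad2 too. It is faint, so load at least 20 µg, pooling more caps if needed. If it falls, lower the dose or interpret the sequencing as dual inhibition.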